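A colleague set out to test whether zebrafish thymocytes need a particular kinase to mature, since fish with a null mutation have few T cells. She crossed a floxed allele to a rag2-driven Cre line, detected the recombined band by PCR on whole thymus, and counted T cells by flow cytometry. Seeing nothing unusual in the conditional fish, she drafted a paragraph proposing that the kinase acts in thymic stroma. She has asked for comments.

The stromal explanation is premature, because nothing yet shows that thymocytes lacked the kinase when it mattered. A recombined band can come from a minority of cells. Even with an early promoter, excision may lag, and existing kinase can carry a deleted cell through maturation.

She should sort early, intermediate and mature cells and quantify intact and recombined alleles in each. Most importantly, she should measure the kinase at those stages with a validated antibody. The proportion left is (signal in deleted cells − background) / (signal in same-stage controls − background). The conditional fish should resemble null fish only if most cells lose it ahead of the dependent step.

Within each fish, a shrinking share of deleted cells across maturation would point to selection for escapees, while a growing share would suggest continuing, tolerated excision. Substrate phosphorylation would help reveal remaining activity, with null fish processed alongside for reference.

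If kinase persists, her paragraph should say that thymocytes withstand partial depletion. Locating the requirement would then take a validated earlier driver or reciprocal transplants.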